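Pull the hide from a red deer, and the nodules of one parasitic worm come with it. Those of a close relative mostly remain over the back muscles. An inspector given only hides finds real worms and still misjudges the infection, because collecting the sample has sorted its inhabitants.

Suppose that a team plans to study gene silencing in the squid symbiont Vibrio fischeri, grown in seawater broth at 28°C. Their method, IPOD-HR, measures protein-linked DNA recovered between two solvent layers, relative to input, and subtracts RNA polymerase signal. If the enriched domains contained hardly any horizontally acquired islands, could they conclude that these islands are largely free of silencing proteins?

That inference would rest on one side of a separation, where anything sorted to the other side looks absent. The collected layer is the hide, and silencer-bound islands may be the second worm. The team could badly underestimate silencing.

There is a specific reason for suspicion. In the related V. cholerae, AT-rich acquired regions overlapping the silencer H-NS often yield sustained negative scores, probably because they partition elsewhere, while positive domains are GC-richer and enriched for metabolic genes. The sign in V. fischeri must be established afresh. The team should call domains in both directions, retain quiet negative ones that exist before polymerase subtraction, and compare each class with the remaining genome for AT content and mobile elements. H-NS binding data, or increased transcription after deleting its gene, should then show which class carries the silencer.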